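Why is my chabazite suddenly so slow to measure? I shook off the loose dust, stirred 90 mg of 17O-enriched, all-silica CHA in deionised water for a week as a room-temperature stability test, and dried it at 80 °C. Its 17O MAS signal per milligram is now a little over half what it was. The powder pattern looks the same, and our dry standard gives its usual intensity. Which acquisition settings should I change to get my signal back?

Most likely the missing label left with the water, and no setting will restore it. Even hydrophobic silica zeolites without detectable silanols admit enough water to break and re-form Si–O–Si bonds. Oxygen is replaced while the lattice survives, so diffraction misses it.

Calculate f = (x − x0)/(xw − x0), using the initial and final framework enrichments, x0 and x, and the water's enrichment, xw. Ordinary water leaves about 1 − f of the signal. For CHA stirred for a week, expect f to approach a half, although that guide is inferred from uptake and preparations vary. You then need 1/(1 − f)² times the scans, or three to four times as many.

Get x by comparing mass-normalised, short-flip-angle spectra of the dried powder and your standard, allowing several percentage points of uncertainty. Confirm framework label by triple-quantum MAS. Check 29Si NMR separately, since stirring can create silanols.

Next time, test stability on unlabelled CHA. If labelled powder must get wet, try a small portion under identical conditions first.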